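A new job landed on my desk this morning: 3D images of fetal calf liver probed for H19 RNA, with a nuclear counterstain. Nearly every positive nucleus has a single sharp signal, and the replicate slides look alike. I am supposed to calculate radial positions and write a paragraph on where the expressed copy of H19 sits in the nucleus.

What tells me the gene is under that signal? Nothing here does. H19 RNA can form a lone focus far from both loci, and replicates would simply repeat the displacement. Evidence across tissues is thin, so I must check this liver myself. I'll request tyramide detection of the RNA, followed by denaturation and DNA FISH, and measure 3D separations in nuclei showing both alleles. Only if foci consistently adjoin a locus, within about 1 µm at our resolution, will I use them to identify the active copy. Meanwhile, my paragraph will describe RNA position and call allele position undetermined.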